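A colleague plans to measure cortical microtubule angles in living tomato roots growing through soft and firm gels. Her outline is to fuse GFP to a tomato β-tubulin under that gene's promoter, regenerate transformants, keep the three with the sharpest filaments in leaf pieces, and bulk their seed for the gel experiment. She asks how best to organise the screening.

Add a root screen before discarding any plants or bulking seed. Sharp filaments in a leaf do not guarantee filaments in a root. In Arabidopsis, wild-type GFP-TUB4 under its own promoter labels shoot arrays yet stays in the cytosol of root cells, and other GFP-tubulins can also label roots poorly. For tomato, that is a risk worth checking early.

Image young roots from each regenerant, in the zone where you will measure angles. If the filaments are clear, the construct needs no alteration. If they are missing, stain comparable roots with anti-tubulin antibody. Diffuse GFP with intact stained arrays points to poor incorporation, whereas barely any GFP points to an expression problem.

In Arabidopsis Columbia, changing Thr166 to alanine gives strong root labelling with N-terminally tagged TUB4 under its own promoter. The residue is conserved, but a tomato equivalent would be an experiment to run beside the unmodified fusion.

Choose your three lines by their root images. If none passes, measure the angles in fixed, antibody-stained roots while you test other reporters.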